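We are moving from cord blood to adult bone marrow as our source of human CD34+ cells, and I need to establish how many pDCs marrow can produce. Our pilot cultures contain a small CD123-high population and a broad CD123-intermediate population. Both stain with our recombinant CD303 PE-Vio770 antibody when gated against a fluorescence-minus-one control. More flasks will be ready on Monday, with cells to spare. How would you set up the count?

First establish whether the intermediate cells really carry CD303. In CD34-derived cultures they can bind the reagent nonspecifically, probably through the Fc receptor CD64, and including them can multiply the count severalfold. Your control contains no CD303 antibody and therefore misses this. A conventional Fc blocker may change nothing, and even Fc-engineered antibodies can be affected.

1. Divide Monday's cells among no block, your current block, purified human IgG, TruStain FcX, and IgG plus FcX. The combination is the key tube, because it can nearly abolish false staining while preserving real CD303.
2. Add a sixth tube with IgG plus a monocyte blocker. PE-Vio770 is a cyanine tandem whose dye can itself bind cells, so your reagent may need both.
3. Begin with 2.5 µL of each blocker in a total of 50 µL, and titrate the IgG because stocks differ. Leave for 15 minutes at room temperature, then add the panel without washing.
4. Gate live, lineage-negative, CD11c-negative cells. Record CD303 intensity and percent positive for each CD123 population separately. Adopt the condition with the lowest intermediate signal that leaves the high population's staining intact.
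5. If the intermediate signal disappears, call those cells CD123-intermediate CD303-negative. If it remains, measure CLEC4C mRNA, which encodes CD303, in sorted high, intermediate and double-negative cells before accepting it. Mark that signal in your pilot files as unverified and possibly nonspecific.
6. Divide CD123-high events retaining CD303 by all live events, and multiply by the viable harvest to obtain yield.

For functional support, prime with IFN-β and IFN-γ for 24 hours, give CpG-A for 5–12 hours, and stain intracellular IFN-α. Expect a minority of high cells to respond, and hardly any intermediate cells.

This advice rests on limited cord blood evidence, and CD64's role is inferred. Your six tubes will show whether it holds for marrow.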